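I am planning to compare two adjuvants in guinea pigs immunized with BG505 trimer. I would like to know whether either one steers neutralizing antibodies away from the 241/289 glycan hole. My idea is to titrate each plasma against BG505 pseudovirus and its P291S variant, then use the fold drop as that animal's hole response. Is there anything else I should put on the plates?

Add separate S241N and T465N knock-ins, plus mutants at 339, 363, 392, 357–360 and 396. P291S also abolishes neutralization by some guinea pig C3/V4 antibodies, so your score could hide a shift between epitopes.

Read the viruses together. Losing S241N activity while tolerating most C3/V4 changes supports the hole, although S241N also blocks some fusion-peptide antibodies. Needing glycans 339/392 supports C3/V4. Changes at 357–360 and 396 hurt C3/465 antibodies too, and T465N alone identifies no site. Compare your adjuvants on these patterns, and score animals that lose only P291S activity as unresolved.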